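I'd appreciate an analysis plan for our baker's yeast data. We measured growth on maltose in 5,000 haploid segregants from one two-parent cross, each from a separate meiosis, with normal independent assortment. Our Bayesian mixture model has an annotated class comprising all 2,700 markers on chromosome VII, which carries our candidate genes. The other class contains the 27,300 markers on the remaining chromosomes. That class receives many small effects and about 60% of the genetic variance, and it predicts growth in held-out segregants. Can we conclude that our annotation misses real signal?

Yes, you can. Outside effects in a BayesRC-type analysis become ambiguous when the large class contains markers in linkage disequilibrium with annotated causal variants. Those markers can absorb signal belonging to the annotation, and simulations are then needed to learn how much has moved.

Your annotation is an entire chromosome, and chromosomes assort independently in your single cross. Every linked substitute for a chromosome VII variant is therefore already in the annotated class. Markers elsewhere have only slight chance correlations with it, which would not predict growth in new segregants. You can proceed with the standard analysis without calibrating for leakage.

1. Run several independent chains and confirm that they agree on the variance split and on mean counts in each class and component.

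2. At each iteration, calculate each class's genetic values by multiplying its genotypes by its sampled effects. Take their variance across segregants and report each class's share with a credible interval. This is your main answer.

3. For enrichment, divide the annotated non-zero count by 2,700 and the other count by 27,300, then take the ratio. Avoid presenting these counts as numbers of genes, since the smallest effects are hard to distinguish from zero.

4. Map the outside signal by summing inclusion probabilities over windows that reflect linkage in your cross. Adjacent markers still share signal within a chromosome, so report intervals for follow-up.

5. Give the held-out accuracy for chromosome VII alone and for both classes together. Include a model without classes to show whether the annotation itself helps prediction.

Provided the chains agree, you can write that loci beyond chromosome VII account for roughly 60% of the fitted genetic variance in maltose growth in this cross. Start your search for additional genes in the best-supported intervals on those chromosomes.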